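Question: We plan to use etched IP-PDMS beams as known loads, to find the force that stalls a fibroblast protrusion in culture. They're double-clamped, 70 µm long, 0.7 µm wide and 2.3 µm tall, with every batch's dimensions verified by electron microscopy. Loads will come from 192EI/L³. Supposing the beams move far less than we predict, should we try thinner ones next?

Best answer: Most people would blame under-etched, oversized beams, but your microscopy would catch those.

Your "known" load is really a calculation that counts bending alone. Any span pinned at both ends also resists through tension already in it, and the thinner the span, the more that can matter. Shrinkage might put such tension into printed beams, though that remains a hypothesis.

In liquid, your design is about eight times stiffer than that formula gives, and three times stiffer than finite elements without prestress. Small movements are therefore expected, and you would understate the stall force eightfold.

Before redesigning, measure the beams you have, and do it under liquid, since immersion alone takes stiffness down about sixfold. Warmth and two days of culture medium make little further difference. Push laterally at midspan with a calibrated tipless AFM cantilever near 0.002 N/m, out to your largest working deflection. Assign loads from that curve with no formula-based correction, and if you still want thinner beams, give them their own wet calibration.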